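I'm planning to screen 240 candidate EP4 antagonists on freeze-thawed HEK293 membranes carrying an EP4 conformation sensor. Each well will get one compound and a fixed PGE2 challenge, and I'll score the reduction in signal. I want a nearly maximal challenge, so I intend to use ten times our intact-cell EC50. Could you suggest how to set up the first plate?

Use it to test your challenge dose. Fragmenting these cells can make PGE2 roughly 25-fold less potent at EP4, leaving that dose far below maximal. Labs differ on this, so measure it yourself. With buffer, albumin and reader matched, give intact cells and membranes your planned dose, then a saturating one, confirming that more adds nothing. Divide the first response by the second. Cells should reach about 90%. If membranes do too, keep your dose. If they respond but fall short, fit a full membrane curve and take your challenge from that.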